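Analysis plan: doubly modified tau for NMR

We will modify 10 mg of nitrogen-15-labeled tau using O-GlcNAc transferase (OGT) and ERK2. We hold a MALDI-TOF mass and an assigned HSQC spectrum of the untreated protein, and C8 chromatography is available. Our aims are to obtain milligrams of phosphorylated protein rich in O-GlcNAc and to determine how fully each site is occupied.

Each measured mass will average over molecules with different sugar counts, because OGT works incompletely. C8 can partly separate these molecules while they are unphosphorylated. Even four or five phosphates remove detectable enrichment, probably because mixed phosphoforms obscure the sugar's effect on retention.

We will therefore finish all enrichment before adding kinase. Starting with ERK2 would improve glycosylation only about 1.4-fold and leave us with the crude occupancy, whereas existing sugar barely changes total phosphorylation.

1. We will incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.

2. After heating at 75°C for 15 minutes and centrifuging, we will collect narrow C8 fractions over a 25-minute gradient of 20–40% acetonitrile in 0.1% TFA.

3. We will calculate sugar counts as (fraction mass − untreated labeled tau mass)/203 Da, confirm that they vary across the peak, and pool the richest fractions that meet our protein needs.

4. Poor fractions will be lyophilized, desalted into ammonium bicarbonate, lyophilized again and returned through steps 1–3. We expect the combined pools to hold about a third of the input, with roughly two sugars per molecule.

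5. The desalted pool, at 100 µM, will receive activated ERK2 and Mg-ATP for five hours at 37°C, alongside an unglycosylated control. We will then heat, centrifuge, desalt and lyophilize, keeping all the tau.

6. Phosphate counts will equal the additional mass divided by 80 Da. Site occupancies will equal modified/(modified + unmodified) HSQC intensity, with split peaks summed. We will compare sites near the sugar with the control, since local phosphorylation can fall.

We will describe the product as a mixture. The net gain over the reverse order is poorly quantified, so we will report crude and pooled sugar counts without claiming a specific advantage.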